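A test tuned to strong responders can leave weak ones looking blank.

The antibody MEM154 recognises one variant of an immune receptor on donor cells. Engineered cells carrying that same variant can stain so faintly that they are misclassified, probably because they display far less receptor.

Likewise, the yeast complex CORVET links membranes, yet can seem inactive on artificial vesicles formulated for its less demanding relative, HOPS. Among other requirements, it needs much more of one signalling lipid.

**Worked case.**

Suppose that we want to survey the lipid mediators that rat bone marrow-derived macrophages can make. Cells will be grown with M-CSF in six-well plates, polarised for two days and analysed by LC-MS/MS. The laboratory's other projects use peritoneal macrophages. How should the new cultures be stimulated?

The tempting choice, calcium ionophore A23187, earned its reputation elsewhere, and borrowed conditions can hide real capacity. Peritoneal cells resemble the donor cells and HOPS, while marrow cultures may be the faint responders whose repertoire gets understated.

For rats this is only a suspicion. In polarised mouse marrow macrophages, however, ionophore (2.5 µM, 15 minutes) can yield substantially less cyclooxygenase and lipoxygenase product than sterile-filtered *Staphylococcus aureus*-conditioned medium, although laboratories differ. Unlike CORVET's remedy, this means changing the stimulus rather than adding more. Pilot ionophore against 1% v/v conditioned medium for 3 hours at 37 °C, each with its own vehicle, and adopt whichever induces more product classes while preserving viability.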